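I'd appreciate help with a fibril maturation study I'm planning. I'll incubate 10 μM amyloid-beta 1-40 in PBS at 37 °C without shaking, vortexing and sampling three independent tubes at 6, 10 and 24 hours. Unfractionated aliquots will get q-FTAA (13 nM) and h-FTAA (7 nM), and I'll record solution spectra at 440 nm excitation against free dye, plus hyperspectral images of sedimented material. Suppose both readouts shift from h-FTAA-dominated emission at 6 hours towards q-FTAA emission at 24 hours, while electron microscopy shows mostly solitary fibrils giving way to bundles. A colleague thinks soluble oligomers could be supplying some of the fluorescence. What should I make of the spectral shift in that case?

Paired q-FTAA and h-FTAA staining was developed largely on amyloid deposits in tissue sections. It relies on the signal coming from insoluble, ordered aggregates, with soluble material and free dye removed, and on binding sites that differ with fibril packing. The sedimented material here has essentially those properties. The unfractionated solution has them only partly, since it also contains monomer and possibly oligomers.

The colleague's mechanism is reasonable, because h-FTAA can respond to earlier aggregates that q-FTAA binds poorly. Oligomers disappearing between 6 and 24 hours could therefore shift the solution spectrum towards q-FTAA. To explain the whole result, however, they would also have to dominate the images of sedimented material. Soluble oligomers do not appreciably settle, and their diffuse background should be weak beside dye concentrated on aggregates. Some could adhere to fibrils, but they would have to outshine the abundant h-FTAA-binding fibrils already visible by electron microscopy at 6 hours, which is unlikely.

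Competition for dye also deserves thought, since only 20 nM is present in total. However, early oligomers sequestering h-FTAA would leave the 6-hour sediment looking richer in q-FTAA. That would work against the observed trend, so it does not explain the agreement between the two readouts.

The shift is best read as a real change in the fibrillar material, consistent with maturation from solitary, h-FTAA-favouring fibrils towards more tightly packed, bundled assemblies that bind q-FTAA. The data do not separate bundling itself from accompanying changes within the fibrils. Oligomers may add to the early solution signal and alter the size of that shift, but they are unlikely to be its cause. If their share matters quantitatively, spinning a 6-hour aliquot and measuring the supernatant with the same dyes would give an approximate estimate.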